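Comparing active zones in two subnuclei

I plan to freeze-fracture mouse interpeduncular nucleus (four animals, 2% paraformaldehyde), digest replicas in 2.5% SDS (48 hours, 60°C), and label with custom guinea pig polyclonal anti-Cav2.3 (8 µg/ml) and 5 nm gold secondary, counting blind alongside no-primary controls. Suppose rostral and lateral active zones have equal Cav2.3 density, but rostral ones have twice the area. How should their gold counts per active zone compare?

Let's start with what a gold particle reports. It marks primary antibody bound to something accessible on the replica, ideally Cav2.3 retained after SDS digestion. So we can write the expected count as area multiplied by channel density multiplied by labelling efficiency, plus background. With equal density and efficiency, doubling the area doubles the specific count.

Could efficiency differ enough to spoil that? We would need rostral labelling to be half as efficient to erase the difference. Both regions get the same fixation, digestion and antibody, and SDS strips away most of the material that might obstruct access. Crowding among antibodies and gold depends on local channel packing, which a larger area does not itself increase. We therefore have little reason to expect a bias of that size.

What else could give us gold? A custom polyclonal could bind other proteins, and our no-primary control tests only the secondary. If Cav2.3 were absent altogether, we would expect sparse background, but even that could give twice the count over twice the area. The ratio alone therefore cannot prove specificity, which is best checked in knockout tissue. Here, though, we have supposed that the channel is present, and medial habenula terminals in this nucleus are rich in it. Uniform background scales with area too, so it leaves our ratio unchanged.

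We also see only what the fracture exposes. Larger active zones are more likely to be cut off, so counting fragments could shrink the difference. Using complete profiles on the protoplasmic face, assuming a cytoplasmic epitope, and recording their areas deals with that.

We should therefore expect about twice as many gold particles per rostral active zone as per lateral one, with similar numbers per square micrometre. That would reflect more channels in a larger active zone at the same density.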